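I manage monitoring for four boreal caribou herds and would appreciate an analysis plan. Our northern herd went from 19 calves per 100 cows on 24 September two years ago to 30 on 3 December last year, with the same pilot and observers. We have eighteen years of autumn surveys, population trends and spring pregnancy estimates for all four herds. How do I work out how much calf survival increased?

Start with the 70 days between those calendar dates. Although calves keep dying, the ratio you see can go up, possibly because mothers stay apart from obvious groups until later. Keeping your crew does not fix that. In a growing herd, allow for something like ten extra calves per 100 cows a month, and much less in a declining one. Those sizes have only observational support from one region, so estimate your own.

1. Plot survey date against year to make sure that the two are not inseparable.
2. Regress ratio on day of year and year, with a random intercept for herd. Keep growth and decline periods apart, and take the daily slope b that matches your herd.
3. Bring December's count back to 24 September as 30 − 70b, and compare it with 19.
4. Redo this at each confidence limit of b, even a nonsignificant b, and include both surveys' sampling error.
5. Express the ratios per cow and divide by spring pregnancy proportions, assuming few cows died.

If the resulting range includes no change, say that these surveys do not demonstrate an increase.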